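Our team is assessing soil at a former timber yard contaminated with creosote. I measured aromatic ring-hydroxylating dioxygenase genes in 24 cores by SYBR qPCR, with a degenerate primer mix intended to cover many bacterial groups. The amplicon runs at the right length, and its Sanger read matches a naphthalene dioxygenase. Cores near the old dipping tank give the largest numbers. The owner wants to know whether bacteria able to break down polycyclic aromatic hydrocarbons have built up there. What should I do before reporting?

First establish how much of the product is your target, and what clean soil gives. Your primers may also copy unrelated soil DNA, all of which adds to the SYBR signal. A gel cannot distinguish fragments of nearly equal size, and a multitude of rare sequences can lie beneath a readable Sanger trace. Your numbers could therefore be too high.

1. Collect comparable, uncontaminated soil at the yard and process it identically. Do not describe cores close to its value as enriched.
2. Send amplicons from high, low and clean cores for deep sequencing. Every primer in the mix needs an adapter, and the mixing ratios must stay as they were in the qPCR.
3. Merge read pairs, remove poor reads and form clusters at roughly 97% identity. Use a general nucleotide database, because a dioxygenase collection cannot identify unrelated genes.
4. Screen initially at 70% identity and coverage against known target genes. Inspect the annotations, then place candidates in a tree with verified references and a related oxygenase outgroup.
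5. Sort the clusters into target, off-target and unresolved groups. Work out f = target reads / total quality-filtered reads for each core, then repeat with unresolved reads added to the numerator. Use reads because clusters vary in abundance.
6. Multiply each apparent count, including those for clean soil, by both fractions. If the excess near the tank disappears, or f is low, build new primers around confirmed sequences from the yard and measure again. Do not present the adjusted values as corrected counts, since cleanup and reamplification change the mixture.

Should the report be due before sequencing, write "apparent copies, possibly inflated by non-specific amplification". Avoid calling them a maximum, because incomplete extraction and missed variants work the other way. Even confirmed genes show only capacity, so any claim of actual breakdown also needs chemical evidence, such as pathway metabolites.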